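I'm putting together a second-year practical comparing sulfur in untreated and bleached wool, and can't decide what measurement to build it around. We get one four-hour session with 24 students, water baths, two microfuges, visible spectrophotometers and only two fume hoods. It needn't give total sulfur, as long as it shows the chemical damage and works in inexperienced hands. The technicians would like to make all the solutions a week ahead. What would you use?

I'd build it around methylene blue uptake. Bleaching oxidises cystine to cysteic acid, which stays negatively charged at a pH where most carboxyl groups are protonated, so damaged wool takes up much more cationic dye. Students get visibly bluer fibres and a number, with no fume hoods and solutions that easily keep a week in the dark.

Have the technicians treat scoured, undyed wool with 6% hydrogen peroxide at about pH 9 and 50 °C for 30, 60 and 180 minutes, then rinse and dry it. Include untreated wool and a control given the alkaline bath without peroxide. Avoid superwash wool, which has usually been chlorinated and will already stain strongly.

Each pair weighs duplicate 50 mg portions, wets them with dilute nonionic detergent, rinses and blots. They add 10 mL of 100 mg/L methylene blue in dilute citrate buffer at pH 3 and incubate at 40 °C for 45 minutes, shaking regularly, alongside a tube without wool. Meanwhile, they prepare standards from 0 to 5 mg/L. They then dilute each dye bath 25-fold, read it at 664 nm and calculate uptake per gram. The wool lifts out with forceps, so there is no microfuge queue, and it should all fit in three hours.

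Pilot it once on your wool, adjusting the dye concentration or time until the most damaged sample removes roughly half to three quarters of the colour. Present the result as an index of sulfur oxidation, since uptake also reflects fibre permeability. It makes a good discussion point that total sulfur can barely change while the crosslinks are being destroyed.

The best alternative is alkali solubility, measured as weight loss after an hour in 0.1 M NaOH at 65 °C. Choose that if you want an established textile test and can dry and weigh the residues the next day. I'd leave sulfide release to a project student, because hot alkali followed by acidification is awkward for twelve pairs sharing two hoods.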